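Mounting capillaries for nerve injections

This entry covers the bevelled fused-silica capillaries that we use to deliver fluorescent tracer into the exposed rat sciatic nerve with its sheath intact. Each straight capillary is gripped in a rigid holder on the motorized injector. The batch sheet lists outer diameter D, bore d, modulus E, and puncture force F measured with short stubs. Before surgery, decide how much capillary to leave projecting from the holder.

1. Treat the tip as free (K = 2), because the bevel can skid and the nerve can roll away. Assuming a pinned tip (K = 0.7) credits the capillary with about eight times the buckling resistance.

2. Calculate I = π(D⁴ − d⁴)/64 and keep the projection below (π/2)√(EI/F), since longer capillaries may bow before piercing.

3. Shorten it further for safety, because K = 2 is only the baseline and does not cover force scatter.

4. Watch several practice insertions into fresh nerve for bowing, since this guidance is extrapolated from excised ganglia.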